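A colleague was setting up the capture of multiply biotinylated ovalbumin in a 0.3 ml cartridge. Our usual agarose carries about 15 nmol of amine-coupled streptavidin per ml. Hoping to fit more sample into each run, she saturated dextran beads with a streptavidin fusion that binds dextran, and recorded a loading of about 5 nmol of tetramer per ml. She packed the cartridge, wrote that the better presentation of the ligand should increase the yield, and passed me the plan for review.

The change will probably halve her capacity. In a fixed cartridge, resins should be ranked by ligand density times targets bound per ligand. Allowing about 1.0 target per amine-coupled tetramer and 1.5 per oriented tetramer, the agarose offers 15 × 1.0 = 15 nmol/ml, while the dextran offers 5 × 1.5 = 7.5. Better orientation cannot make up for so little ligand, and saturated beads will accept no more. She should keep the agarose. Because these factors are provisional for ovalbumin, she should confirm by overloading a cartridge and subtracting unbound protein from the input.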